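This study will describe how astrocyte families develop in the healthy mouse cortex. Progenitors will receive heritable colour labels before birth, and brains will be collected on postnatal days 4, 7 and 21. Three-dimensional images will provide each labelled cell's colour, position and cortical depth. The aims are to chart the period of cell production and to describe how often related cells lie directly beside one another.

Cell production and cell arrangement will be separate outcomes, with the animal as the unit of analysis. Only EdU incorporation and Ki67 staining will support conclusions about proliferation. Adjacency is unsuitable because sister separation slows as division declines, leaving around one fifth of labelled astrocytes paired at every planned age, including day 21, when hardly any divide.

Sisterhood will require a shared colour combination rarer than 2% and a spacing under 600 µm, calibrated against the rarest labels. Sisters nearer than the mean nuclear diameter, approximately 6 µm, will constitute a doublet. The arrangement outcome will be 100 × doublet cells / scored labelled astrocytes.

To assess movement, animals collected on days 4 and 7 will receive EdU 24 or 48 hours beforehand. Distances between positive sisters will be compared across delays and ages. We will also compare the depths of doublets and EdU-positive pairs, since a mismatch argues against uniformly recent origin.

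Support for a constant doublet fraction is limited, so confidence intervals will accompany all age comparisons.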